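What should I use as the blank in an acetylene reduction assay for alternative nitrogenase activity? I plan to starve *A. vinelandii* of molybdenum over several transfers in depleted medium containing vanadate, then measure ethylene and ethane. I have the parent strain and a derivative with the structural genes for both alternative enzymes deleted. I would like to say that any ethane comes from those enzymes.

Most people reach for the double deletion, but under your conditions it gives about as much ethylene and ethane as its parent. Using it as a blank would erase your signal, and ethane alone cannot identify the alternative enzymes.

Assay both strains in your vanadate medium, with and without 1 µM Mo, alongside vials containing no cells. Accept the depleted mutant as a negative control only if it stays at background while the parent is active. If it is active, use the cell-free blank and leave the ethane unassigned until you have other evidence.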